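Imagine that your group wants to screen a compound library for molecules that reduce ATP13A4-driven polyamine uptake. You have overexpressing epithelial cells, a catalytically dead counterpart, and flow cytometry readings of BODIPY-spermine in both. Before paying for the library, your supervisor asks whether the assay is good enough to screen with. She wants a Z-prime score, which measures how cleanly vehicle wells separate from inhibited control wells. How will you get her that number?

Most of you would fill the control wells with benzyl viologen, since it is a standard polyamine transport inhibitor. But a drug that reduces native uptake in a cancer line can leave ATP13A4 overexpressers fully bright, and this one can do exactly that.

Now look at the score. Z-prime is 1 − 3 × (sum of the two standard deviations)/(absolute difference between the two means). If your control does nothing, the denominator approaches zero, the score goes negative, and you abandon a potentially good screen.

So use a substrate that competes with the probe. Put methylglyoxal bis(guanylhydrazone), MGBG, on the cells at 10 µM, wait 30 minutes, and then load with 1 µM probe for two hours. Confirm that the cells remain viable, and calculate your score from those wells.

Keep the dead mutant on the plate to show the full transporter-dependent window, because MGBG is neither specific to ATP13A4 nor guaranteed to block completely. And since our knowledge comes from overexpression in a single cell background, compare both drugs on a pilot plate before ordering anything.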